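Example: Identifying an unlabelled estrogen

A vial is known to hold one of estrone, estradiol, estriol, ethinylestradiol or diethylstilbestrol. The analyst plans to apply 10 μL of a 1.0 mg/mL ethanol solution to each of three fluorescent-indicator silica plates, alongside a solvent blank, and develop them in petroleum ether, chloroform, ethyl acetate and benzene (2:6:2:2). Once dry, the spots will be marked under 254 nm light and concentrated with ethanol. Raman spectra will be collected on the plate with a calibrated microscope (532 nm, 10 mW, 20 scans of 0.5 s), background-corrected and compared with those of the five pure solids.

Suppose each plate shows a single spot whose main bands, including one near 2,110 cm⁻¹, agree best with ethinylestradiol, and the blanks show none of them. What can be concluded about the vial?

Each spot carries 10 μg of material, a reasonable amount for Raman microscopy once it has been concentrated into a small area. Silica scatters fairly weakly, and the blanks show that the observed bands do not come from the plate, its indicator or leftover solvent.

The references are pure solids, however, whereas the sample has been dissolved and dried onto silica. Could that alter its spectrum enough to give the wrong match? Loss of crystal packing and hydrogen bonding to the surface can broaden bands, change their relative intensities and move them, typically by a few wavenumbers and sometimes by ten or twenty. The covalent structure stays the same. To mislead the analyst, these changes would have to be comparable to the differences between the candidates.

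The band near 2,110 cm⁻¹ puts that out of reach. It is the C≡C stretch of a terminal alkyne, and it lies in a region where the other four compounds have no fundamental vibrations. Estrone's carbonyl stretch, at roughly 1,700 to 1,740 cm⁻¹, is almost 400 cm⁻¹ below it, and the aromatic and alkene stretches are lower still. The C–H stretches lie some 700 cm⁻¹ or more above it. Adsorption cannot move any of these into that position, and only ethinylestradiol has a triple bond.

The remaining main bands support the same assignment, so it does not rest on one peak. A single spot is consistent with a single compound, and agreement across three plates rules out a chance spike or a stray particle.

The vial contains ethinylestradiol.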